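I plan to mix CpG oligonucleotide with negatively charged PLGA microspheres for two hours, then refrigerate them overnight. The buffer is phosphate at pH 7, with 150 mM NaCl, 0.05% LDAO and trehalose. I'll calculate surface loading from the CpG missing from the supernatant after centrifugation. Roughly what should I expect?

Your calculation gives one name to everything that sediments. Whenever several processes feed a pellet, that inflates the one you meant to measure. Mitochondrial aggregation assays suffer this way, because easily dispersed protein spins down alongside resistant aggregates.

Your spheres should repel CpG, so expect little true loading, but possibly a flattering number. The detergent LDAO at 0.05% can take CpG out of neutral saline, probably as a precipitate, with nothing to see. It is the first suspect when negatively charged aluminum adjuvants seem to bind some CpG.

Findings vary between labs, and extending them to PLGA is only my suspicion. Run sphere-free CpG through your whole process with and without LDAO, and compare supernatant A260 against matched blanks. An LDAO-containing control alone would conceal the loss. If recovery drops, lower the detergent until it is complete before calculating loading.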